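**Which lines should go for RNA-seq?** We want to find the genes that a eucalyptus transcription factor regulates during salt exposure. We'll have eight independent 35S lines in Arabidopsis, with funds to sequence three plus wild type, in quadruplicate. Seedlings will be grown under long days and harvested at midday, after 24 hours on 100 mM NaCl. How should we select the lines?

**Best answer:** Insertion artefacts are the familiar concern, but sequencing three independent lines will let you filter those out. Less obviously, your comparison relies on an engineered difference surviving a treatment. If the treatment erodes that difference, the groups converge, and whatever depends on it fades too.

Salt can change transcription and RNA decay, so by harvest your overexpressers might hardly be overexpressing. You would get a short list and miss real targets. How often this happens is unknown.

Even a 35S transcript that is abundant on normal medium can be largely lost under stress, so screen by qPCR before paying for libraries. Give all eight lines and wild type 24 hours of either 100 mM NaCl or mock treatment, with three independent pools each. Normalise to references unaffected by salt, and judge any decline against the scatter among pools. Sequence the three lines with the highest expression in the treated samples.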